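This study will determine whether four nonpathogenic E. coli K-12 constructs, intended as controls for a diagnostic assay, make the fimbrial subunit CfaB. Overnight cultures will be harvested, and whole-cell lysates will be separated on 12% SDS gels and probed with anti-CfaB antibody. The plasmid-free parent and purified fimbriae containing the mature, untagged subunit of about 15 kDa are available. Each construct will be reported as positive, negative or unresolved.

The positional reference, from the first gel onward, will be purified fimbriae mixed into parent lysate. CfaB can migrate more slowly in lysate, so requiring alignment with pure fimbriae could fail a correctly expressing construct.

All strains will be grown alike and loaded at equal cell equivalents. Fimbriae will be added to parent lysate before sample buffer, in an amount chosen to resemble the test bands in intensity. Every gel will carry pure fimbriae, spiked parent, the constructs and unspiked parent in neighbouring lanes.

A construct will be positive if its band aligns with the spiked reference and is absent from the unspiked parent. It will be negative if it has no specific band while the reference is visible. The slowing is documented in only one gel system and its size is uncertain, so repeat runs will establish our own shift and alignment tolerance.

Unresolved lysates will themselves be spiked. One stronger band will support a lysate effect, whereas a persistent doublet will suggest a different protein form. Any claim of surface display will require antibody agglutination or immunogold microscopy.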